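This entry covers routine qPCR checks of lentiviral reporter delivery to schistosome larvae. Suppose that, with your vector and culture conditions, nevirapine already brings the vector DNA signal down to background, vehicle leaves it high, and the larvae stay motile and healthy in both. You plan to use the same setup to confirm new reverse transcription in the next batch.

1. Keep nevirapine as the control. Inhibitors can leave provirus signal undiminished in intact Schistosoma mansoni schistosomula given high-dose pseudotyped HIV-1, which is why heated vector is normally preferred there. Your signal falls with drug and stays high with vehicle, so the control works in your setup.

2. Divide the batch into drug, vehicle and no-vector groups. These show the blocked signal, the full signal and the background, respectively.

3. Hold the larval stage, vector dose, drug concentration and timing constant, because your evidence for the control applies to those conditions.

4. Score motility and appearance at harvest. Sick larvae could give less signal for reasons unrelated to reverse transcriptase.

5. Run qPCR on equal amounts of DNA and normalize to a host gene, so that uneven recovery cannot mimic inhibition.

6. Record the outcome as new vector DNA synthesis, since that is the step nevirapine tests. Pass the batch when the vehicle group is clearly positive and the healthy, drug-treated group sits at background.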